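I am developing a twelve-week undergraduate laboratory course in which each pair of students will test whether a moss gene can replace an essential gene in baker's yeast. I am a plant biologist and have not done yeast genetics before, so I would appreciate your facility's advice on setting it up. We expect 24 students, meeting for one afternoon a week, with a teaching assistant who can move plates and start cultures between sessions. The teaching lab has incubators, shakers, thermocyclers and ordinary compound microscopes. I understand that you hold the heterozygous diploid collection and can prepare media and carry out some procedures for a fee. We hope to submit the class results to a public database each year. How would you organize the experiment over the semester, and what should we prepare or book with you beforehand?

I'd use Magic Marker heterozygous diploids, which let students select haploids by plating, and have us dissect every negative or ambiguous result. Plating can miss real rescue even when the yeast control works. This varies between setups, so compare both methods in your pilot. Each pair should test moss cDNA, the yeast gene and empty vector, using a URA3 CEN plasmid.

- In weeks 1 to 4, clone and sequence.
- In weeks 5 to 7, transform, patch and sporulate for seven days at 25 °C.
- In weeks 8 and 9, select haploids at 30 °C, photographing on days three and seven to catch slow rescue. Send us the sporulated cultures needing dissection.
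- In weeks 10 to 12, score tetrads after a week's growth, confirm plasmid dependence on 5-FOA for all positives, and report. Recurring G418-resistant, Ura+, 5-FOA-sensitive spores show rescue, even if small or only a third survivor.

About three months ahead, book twelve verified strains, media, assistant training and dissection for at least half the genes (about twenty tetrads per construct, including both controls). Pilot one gene and prepare backup plasmids. Favor genes whose human counterparts complement, and remove plastid targeting sequences. Submit plating and dissection results separately, reserving "does not complement" for tetrad negatives with working controls.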